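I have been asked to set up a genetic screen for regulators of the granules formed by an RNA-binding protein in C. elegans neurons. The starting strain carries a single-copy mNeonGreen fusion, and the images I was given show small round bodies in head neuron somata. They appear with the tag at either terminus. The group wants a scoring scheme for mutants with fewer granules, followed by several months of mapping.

Before screening, I need to establish what I would be scoring. Unfused mNeonGreen can form largely immobile foci in these cells, even at single copy, so my hits might merely alter tag aggregation. Switching termini kept the same fluorophore. Evidence on fusions is lacking, so I will test ours. I will image mNeonGreen alone, matching promoter, expression, neurons and age, and rebuild the fusion with monomeric EYFP (A206K) at similar expression. The screen starts only if granules survive that swap, are absent with tag alone, and match antibody staining.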